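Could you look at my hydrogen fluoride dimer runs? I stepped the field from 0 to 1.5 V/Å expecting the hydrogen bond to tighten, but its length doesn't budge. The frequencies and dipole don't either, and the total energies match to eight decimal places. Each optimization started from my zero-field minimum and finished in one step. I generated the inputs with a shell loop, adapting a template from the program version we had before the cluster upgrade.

The field almost certainly isn't being applied, since 1.5 V/Å would change the energy substantially even without any movement. My best bet is that the new version ignores the old field syntax. Otherwise, the loop may be writing the same value everywhere.

Run diff on two generated inputs. If the field values are identical or missing, fix the substitution, looking for single quotes or a quoted heredoc delimiter. If they differ, rewrite the field block from the current manual and check that the output reports it. Check units too, as 1.5 V/Å is 0.0292 atomic units.

Before resubmitting, run single points at ±0.001 atomic units along the dipole. The energies should shift oppositely by roughly a millihartree. Disable symmetry and automatic reorientation so the field points where you intend.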